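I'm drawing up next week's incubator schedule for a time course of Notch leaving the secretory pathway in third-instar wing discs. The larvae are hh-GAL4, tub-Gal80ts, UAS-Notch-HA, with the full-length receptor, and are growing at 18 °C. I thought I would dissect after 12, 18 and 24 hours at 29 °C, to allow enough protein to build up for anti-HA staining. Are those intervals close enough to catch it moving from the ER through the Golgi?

Start much earlier, because by twelve hours you will be seeing protein of many ages. Just two hours at 29 °C gives detectable Notch in single, well-spaced posterior cells, still in ER puncta around the nucleus.

First stain unshifted, two-hour and overnight siblings for HA and Calnexin, imaging the entire cell depth. Provided that the unshifted discs are blank and the two-hour signal is in the ER, schedule a two-hour shift followed by a return to 18 °C. Fix 0, 1, 2 and 4 hours later, and look for the first Golgi signal at one hour.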